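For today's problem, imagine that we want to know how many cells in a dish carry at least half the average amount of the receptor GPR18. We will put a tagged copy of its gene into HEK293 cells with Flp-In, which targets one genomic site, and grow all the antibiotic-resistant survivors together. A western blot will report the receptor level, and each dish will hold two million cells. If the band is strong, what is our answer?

Answering "all two million" would count cells with no detectable receptor. HEK293 Flp-In GPR18 pools contain such cells, and levels vary widely among the rest, although Flp-In expresses some other receptors uniformly. The typical spread is unsettled, so measure yours. Permeabilise the pool and untransfected parental cells, stain the tag, and run flow cytometry. The parental cells define background and the detection threshold. Subtract background, set negative values to zero, and divide by the mean of all cells. Multiply the fraction that is detectable and reaches 0.5 by two million, and report that number.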